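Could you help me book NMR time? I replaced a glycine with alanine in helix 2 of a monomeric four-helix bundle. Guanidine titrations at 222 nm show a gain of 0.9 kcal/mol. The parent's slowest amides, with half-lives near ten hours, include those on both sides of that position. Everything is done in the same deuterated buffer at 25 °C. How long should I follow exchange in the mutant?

Your substitution is flanked by the parent's slowest amides, which places it in the last structure to open. Circular dichroism can overstate a global gain when a change secures a helix that frays independently of the core. Your site belongs to the core itself, so use the ordinary prediction.

The expected slowing is exp(ΔΔG/RT) = exp(0.9/0.593), or about 4.6. That puts the mutant's core half-lives near 46 hours.

Record a starting spectrum for each protein. Concentrate the parent's spectra between 2.5 and 30 hours, and the mutant's between 12 and 140 hours. Book short sessions across six days, keeping the tubes at 25 °C between visits.

Fit each decay to an exponential and calculate its protection factor, PF = k_intrinsic/k_observed. Use each protein's own intrinsic rates, because the substitution alters them locally. Provided that refolding is much faster than chemical exchange, RT ln(PF_mutant/PF_parent) for the most protected amides gives the global gain. You can reasonably expect it to agree with your titration.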